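Read hastily, a capillary electrophoresis trace with no separate plasmid peak says that all the DNA is inside its lipid nanoparticles. In fact, free plasmid can migrate with them. It emerges when bulk flow is suppressed and the polarity reversed.

I have also been reading about bacteriophage stocks that look uniform by density and microscopy, yet contain two phages. Nobody knows why these persist together, but sequencing distinguishes them. Both mixtures pass as single things until examined another way.

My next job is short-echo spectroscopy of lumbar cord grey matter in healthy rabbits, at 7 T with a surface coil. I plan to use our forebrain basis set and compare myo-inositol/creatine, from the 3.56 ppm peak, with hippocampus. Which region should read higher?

Resonance frequency is my migration time, and glycine could be my hidden passenger. It appears to dominate this peak in mouse lumbar grey matter, where a rise in autoimmune encephalomyelitis is more plausibly glycine than proof of gliosis. I suspect rabbit cord will read higher even if its myo-inositol matches hippocampus, but that needs checking.

I can't physically separate the compounds, so my second view must be spectral. I'll include both in a 7 T basis from the start, fitting to 4.2 ppm. If glycine explains the excess, removing it should worsen residuals at 3.45–3.65 ppm mainly in cord. If cord myo-inositol mostly fails a 15% Cramér-Rao limit, I'll report the regional difference as undetermined.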